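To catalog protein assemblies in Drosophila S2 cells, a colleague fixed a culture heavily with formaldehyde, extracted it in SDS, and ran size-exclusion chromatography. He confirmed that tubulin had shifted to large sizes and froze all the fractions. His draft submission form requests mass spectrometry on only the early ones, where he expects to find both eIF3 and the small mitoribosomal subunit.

The request should include the late fractions. Tubulin verifies fixation only in the cytosol, while mitochondrial matrix complexes may acquire too few crosslinks to survive SDS. The mitoribosomal proteins could therefore elute as monomers. Evidence for this is limited and comes from human cells, so he should check it in flies. For a known complex in each compartment, he should divide apparent peak masses by monomer masses. If the ratios are near one but a native separation shows an intact complex, he should catalog it from the native data.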